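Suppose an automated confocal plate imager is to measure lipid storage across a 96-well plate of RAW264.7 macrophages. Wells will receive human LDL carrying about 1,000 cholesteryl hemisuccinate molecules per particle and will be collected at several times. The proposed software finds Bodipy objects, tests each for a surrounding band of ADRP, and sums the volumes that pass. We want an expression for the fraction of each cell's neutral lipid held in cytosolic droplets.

Begin with what produces each signal. Bodipy marks neutral lipid in either droplets or endolysosomes. An ADRP band shows only that ADRP lies around that lipid at optical resolution. Under this loading, these cells show ADRP rings but also fill with LAMP-2-ringed deposits, and storage is probably mainly endolysosomal.

Divide a cell's total Bodipy volume, T, into four classes: D has ADRP only, B has both markers, L has LAMP-2 only, and U is unresolved or unassigned.

T = D + B + L + U

Among resolved objects, the proposed software reports (D + B)/T. Now assume that LAMP-2-ringed objects are endolysosomal and that ADRP-ringed objects lacking LAMP-2 are droplets. This is the assumed step, and it gives:

Droplet fraction ≈ D/T

The original readout would then be too high by B/T, which ADRP and Bodipy alone cannot reveal. Laboratories get differing results, so B must be measured in your own cells. That requirement sets the procedure.

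1. Include wells loaded for 48 hours at 300–400 µg LDL protein/ml, with acetylated LDL as a droplet control and native LDL as a baseline. Monitor viability, as hemisuccinate is toxic. Retain serum, since practical experience is that native LDL otherwise loads heavily.
2. Stain ADRP, LAMP-2 and Bodipy in the same wells, with one permeabilization verified to preserve all three. B cannot be obtained from separate wells.
3. Inspect intensity profiles in single slices. LAMP-2 peaks flanking a Bodipy core indicate an endolysosome.
4. Choose a LAMP-2 threshold that leaves control droplets negative, then classify every object.
5. Calculate all four shares per cell.

Shared rings show that ADRP alone is unreliable here, while separate rings reveal two populations. Add the LAMP-2 channel and use D/T as the first scoring rule to try, reporting B/T, L/T and U/T alongside it.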